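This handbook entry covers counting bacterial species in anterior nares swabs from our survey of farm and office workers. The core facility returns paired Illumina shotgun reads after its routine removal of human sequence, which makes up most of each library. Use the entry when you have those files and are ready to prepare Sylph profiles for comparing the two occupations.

1. Filter against T2T-CHM13 with default Bowtie2 and, separately, with unpaired `--very-sensitive-local`, keeping only complete surviving pairs. The stricter setting can eliminate about two-thirds of detected species, even after the core's cleanup.
2. Profile both sets identically, so that only filtering differs.
3. Record 1 − (strict count / default count) for each real swab. Viral simulations and abundance summaries can miss the disappearance of rare species.
4. Compare occupations within each version and report both results, because neither count is known to be the true one.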